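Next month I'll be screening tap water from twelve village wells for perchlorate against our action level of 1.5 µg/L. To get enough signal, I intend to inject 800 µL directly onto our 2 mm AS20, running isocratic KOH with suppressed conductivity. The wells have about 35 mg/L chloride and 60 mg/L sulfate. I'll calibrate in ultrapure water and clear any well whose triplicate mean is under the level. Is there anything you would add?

Add a spike test before you clear any borderline well. With injections this large, the water's matrix can cut peak area by 30–45% near 1 µg/L, and by less at higher concentrations. Three injections can agree closely and all be low. Not every lab sees the same thing, so find out what yours does.

1. At 800 µL, run triplicates of well water, that water fortified with 1.5 µg/L, and a 1.5 µg/L ultrapure-water standard.
2. Calculate 100 × (fortified − unfortified area) / standard area. Between 85 and 115%, use your method uncorrected.
3. If it falls short, repeat at 500 µL, where the quantification limit is about 1.5 µg/L.
4. If it is still poor, remove matrix anions with a barium/silver/hydrogen cartridge, adding calcium chloride if calcium is unknown. Put a blank, a standard and the fortified water through the same cleanup and recalculate.

Reanalyze borderline wells under the conditions that pass, with 1.5 µg/L inside your calibrated range. If none pass, send those samples for mass spectrometric measurement.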